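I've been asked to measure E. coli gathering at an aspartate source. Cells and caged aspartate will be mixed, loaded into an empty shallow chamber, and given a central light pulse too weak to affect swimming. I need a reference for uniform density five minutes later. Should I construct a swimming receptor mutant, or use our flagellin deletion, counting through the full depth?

Light damage is the obvious worry, but this dose leaves swimming intact. More interesting is that one reference can't move itself, and so depends on loading to put it near the source. When cells are added around a set agarose plug, non-swimmers can leave an empty band, probably because liquid clinging to the gel isn't displaced and only swimmers cross it quickly. Dividing by that band exaggerates attraction.

That requires a surface holding cell-free liquid at the source. Mine has none. The source is an illuminated patch of a suspension that already contains cells throughout, so nobody has a gap to cross.

Building a strain would buy me nothing on that score. I'll use the flagellin deletion, give it the same pulse, and compare counts at five minutes.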